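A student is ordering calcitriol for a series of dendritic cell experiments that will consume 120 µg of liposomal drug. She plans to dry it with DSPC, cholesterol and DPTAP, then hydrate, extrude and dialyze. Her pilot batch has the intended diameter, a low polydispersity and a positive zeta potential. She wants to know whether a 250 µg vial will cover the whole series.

Question 1: Will one vial suffice?

No. DSPC and cholesterol liposomes retain about 2% of the calcitriol, leaving roughly 5 µg. She would need around 6 mg.

Question 2: Which change would make the vial enough?

She should replace DSPC with unsaturated DOPC. At about 60% retention, she would have 250 × 0.60 = 150 µg. Making the vesicles anionic would not help.

Question 3: What should she check before ordering?

She should assay a dialyzed DOPC pilot by reversed-phase chromatography. These percentages are not widely confirmed, and size and zeta potential barely reflect loading.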